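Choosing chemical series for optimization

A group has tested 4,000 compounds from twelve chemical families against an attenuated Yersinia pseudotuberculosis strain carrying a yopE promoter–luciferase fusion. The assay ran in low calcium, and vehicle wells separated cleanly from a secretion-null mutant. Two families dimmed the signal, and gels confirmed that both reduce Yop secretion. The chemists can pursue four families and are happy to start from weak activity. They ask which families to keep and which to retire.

No family should be retired until secretion itself has been measured across all 4,000 compounds. A secretion inhibitor dims this reporter indirectly, through feedback on transcription that appears to require a block of about 70% or more. A family that cuts secretion by 30–50% can therefore look inert. Relaxing the cutoff is unlikely to help, because there may be no signal to recover.

Begin by titrating known inhibitors, including a partial one, and plotting each assay signal against secretion on gels. Separation from the null mutant proves only that a complete block is visible. The feedback threshold rests on few compounds, so this calibration matters. If luminescence does track partial inhibition, the original ranking can stand.

Otherwise, rescreen with a YopM–β-lactamase fusion. Pregrow the cells at 26 °C in low calcium, dispense 25 µl per well into 384-well plates, and add compounds at about 50 µM. After two hours at 37 °C, centrifuge and mix 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin. Read absorbance (A) at 490 nm after 30 minutes. Accounting for cell density, calculate:

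Inhibition = 1 − (A_compound − A_null)/(A_vehicle − A_null).

Set the cutoff from replicate noise, aiming to detect about 30% inhibition, and keep reproducible hits whatever their luminescence. Exclude toxicity and β-lactamase inhibition, then confirm on gels of native effectors and translocators.

Retest hits that lower expression at 37 °C in high calcium, with an lcrF deletion to show that a further fall is measurable. A fall confined to low calcium suggests feedback. A fall in both media suggests an effect on expression and calls for checks of unrelated genes and virulence plasmid copy number. Finally, test translocation into host cells while watching for toxicity. Compounds acting only on translocation would need a cell-based screen.

Choose the four families from these confirmed activities and their chemical tractability.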